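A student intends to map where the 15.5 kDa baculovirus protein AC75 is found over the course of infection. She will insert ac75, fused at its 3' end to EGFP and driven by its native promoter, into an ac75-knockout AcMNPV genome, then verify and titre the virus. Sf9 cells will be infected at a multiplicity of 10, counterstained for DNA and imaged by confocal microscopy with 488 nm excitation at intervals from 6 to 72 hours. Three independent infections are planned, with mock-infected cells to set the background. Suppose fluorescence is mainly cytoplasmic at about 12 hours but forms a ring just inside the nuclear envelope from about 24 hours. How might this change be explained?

A newly made AC75–EGFP molecule starts in the cytoplasm. At around 12 hours, late gene expression is still building, and the nuclear structures and partners that might retain it are only developing. By 24 hours, the nucleus has swollen, the virogenic stroma occupies its centre, and a peripheral ring zone has formed. Nucleocapsids pass through this zone on their way out, while intranuclear membranes accumulate there to envelop occlusion-derived virions. A protein binding those components would increasingly be held there.

The tag could conceivably produce the pattern, since the stroma and displaced chromatin change the space available to any soluble protein. However, free EGFP generally spreads through both cytoplasm and nucleus. To explain this result, it would have to switch from being mainly cytoplasmic to being strongly concentrated at the nuclear periphery, which is unlikely. Cleaved EGFP would mostly add diffuse background. In addition, the fusion is the only source of AC75, which is needed for budded virus production, so a normal titre would show that it functions. An anti-GFP blot and an unfused EGFP virus would be simple confirmations.

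The molecule also needs time to become fluorescent, roughly tens of minutes to an hour or so. That could delay first detection, but is too short to explain a change over twelve hours. At a multiplicity of 10, nearly all cells start infection together, and they should still be intact at 24 hours, well before late deterioration complicates the images.

The likeliest explanation is therefore real, stage-dependent recruitment of AC75 to the intranuclear ring zone. The roughly 43 kDa fusion could enter slowly by diffusion or travel with a partner, then be retained by viral proteins or membranes. This fits a role in nucleocapsid egress or occlusion-derived virion formation, although the images alone establish neither that role nor whether the early cytoplasmic molecules themselves move.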